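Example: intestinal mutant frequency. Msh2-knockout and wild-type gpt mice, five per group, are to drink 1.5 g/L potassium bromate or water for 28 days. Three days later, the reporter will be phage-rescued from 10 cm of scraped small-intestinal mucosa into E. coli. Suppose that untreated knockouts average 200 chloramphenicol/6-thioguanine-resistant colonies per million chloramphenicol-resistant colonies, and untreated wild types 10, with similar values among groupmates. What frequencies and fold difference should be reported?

One thing to consider is whether the knockouts' colonies reflect mutations fixed in the mouse. Without Msh2, unrepaired mismatches could be packaged and only become mutations in E. coli. However, a mismatch is resolved at the next replication, and crypt cells divide roughly every 12 to 24 hours. Unresolved mismatches therefore represent about one round of errors, whereas fixed mutations have accumulated over many tens of divisions or more. Their share should be roughly a few percent, far short of explaining an excess of 190 per million. Mismatch repair deficiency does make mammalian cells tolerate 6-thioguanine, but your selection takes place in the same bacterial host for both genotypes.

An early mutation could also expand into a large clone and inflate one animal's count. Yet 10 cm of mucosa contains very roughly a hundred thousand crypts or more, so ordinary crypt clones are heavily diluted. A developmental jackpot large enough to matter would produce an outlier, which the agreement among groupmates argues against. The three-day wait and epithelial turnover do not erase the signal, because stem cells keep supplying mutant descendants.

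Report spontaneous gpt mutant frequencies of 2 × 10⁻⁴ (200 × 10⁻⁶) for untreated knockouts and 1 × 10⁻⁵ (10 × 10⁻⁶) for untreated wild types, a 20-fold difference. These are mutant frequencies per rescued reporter, rather than mutation rates per division, and they are the baselines against which each genotype's bromate group should be compared.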